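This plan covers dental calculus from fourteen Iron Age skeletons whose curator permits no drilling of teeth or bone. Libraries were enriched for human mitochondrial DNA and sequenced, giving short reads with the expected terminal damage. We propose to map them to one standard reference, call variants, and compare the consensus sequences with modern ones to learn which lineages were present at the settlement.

The target is the host's mitochondrial genome, and no sister species of humans lives in dental plaque. That settles the choice of reference.

Mapping calculus reads becomes misleading when the community contains a close relative missing from the database. Reads from *Candidatus* Tannerella abscondita, for instance, align to *T. forsythia*, and its lack of prtH and forsylisin makes it resemble an ancestor that had yet to gain virulence. A bacterial target of that kind needs de novo assembly and clustering by average nucleotide identity before anyone interprets variants. Oral bacteria are far too distant from human mitochondria to stand in for them in this way, so the work will proceed as proposed.

1. Trim adapters, merge read pairs, and map to the revised Cambridge Reference Sequence, allowing for its circularity.
2. Remove duplicates and poor alignments.
3. Confirm damage and estimate modern human contamination.
4. Call a damage-aware consensus, masking poorly covered sites.
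5. Assign haplogroups and compare the sequences with modern lineages.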